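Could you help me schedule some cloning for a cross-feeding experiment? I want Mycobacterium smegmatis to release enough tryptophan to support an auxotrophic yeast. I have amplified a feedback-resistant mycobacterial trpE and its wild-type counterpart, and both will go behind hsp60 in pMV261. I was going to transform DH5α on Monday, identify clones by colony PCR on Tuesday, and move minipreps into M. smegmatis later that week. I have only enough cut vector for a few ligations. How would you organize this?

Save most of the mutant ligation for direct electroporation into M. smegmatis, and have those cells ready before Monday. Your promoter also runs in DH5α, where feedback-resistant TrpE may upset chorismate metabolism enough to leave you without a single correct clone. Rich broth and the lack of the second subunit are not dependable safeguards.

On Monday, ligate directionally, include a vector-only control, and desalt into water. Start with 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette. Expect few transformants, and spread all the recovered cells on 25 µg/mL kanamycin. The wild type can follow your original schedule.

Three to five days later, run PCR across a vector-insert junction, testing more colonies if the control plate is crowded. Digest and sequence amplicons covering hsp60 and all of trpE, keeping the plasmid out of E. coli. Before adding yeast, confirm reduced fluoro-anthranilate susceptibility in medium without tryptophan.

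I am extrapolating from thin evidence. To check it, give DH5α a little of both ligations and see whether only the wild type is recovered.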